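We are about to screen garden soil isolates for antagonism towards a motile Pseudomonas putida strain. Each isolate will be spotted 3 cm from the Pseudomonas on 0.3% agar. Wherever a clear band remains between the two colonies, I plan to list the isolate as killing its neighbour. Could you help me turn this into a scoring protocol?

Scoring by eye could credit an isolate with killing when the band is full of living cells. Bradyrhizobium diazoefficiens USDA 110 leaves clear lines between its own colonies on four-colony swim plates, and these contain upwards of 10⁸ CFU/ml. Your pairs may do something similar, so test the bands.

With a new tip for each, transfer 100 µl of band agar into 900 µl of sterile water. Give it 30 seconds of vortexing, 10 minutes of shaking and another 30 seconds of vortexing. Try triplicate 20 µl drops at overall dilutions of 10⁻² through 10⁻⁶. CFU/ml is the mean drop count divided by (0.02 ml × overall dilution). Run an uninoculated plate and a known spike alongside.

Use fluorescently tagged Pseudomonas so that you can tell whose colonies grow and see whether its cells sit in the band or were carried over. Also do live/dead staining, and place band agar on fresh medium to look for outgrowth.

If the band holds plenty of live Pseudomonas, record a visible gap with survivors. Shortlist an isolate for killing only when counts, staining and outgrowth support it.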